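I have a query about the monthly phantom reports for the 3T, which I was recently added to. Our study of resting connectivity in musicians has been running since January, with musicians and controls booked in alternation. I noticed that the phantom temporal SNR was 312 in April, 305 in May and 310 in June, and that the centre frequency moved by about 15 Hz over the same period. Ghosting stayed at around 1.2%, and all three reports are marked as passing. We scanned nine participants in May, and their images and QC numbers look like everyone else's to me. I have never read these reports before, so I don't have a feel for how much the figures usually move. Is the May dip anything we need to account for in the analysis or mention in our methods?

No, you don't need to account for it or mention it. The May value is only about 2% below the others, which is ordinary monthly variation, and it was back to 310 in June. A 15 Hz frequency change is about 0.1 parts per million at 3T, and the scanner retunes for each participant anyway. Stable ghosting at 1.2% is also fine.

Keep the nine May participants and analyse as planned. Their own QC looks normal, and alternating musicians and controls protects the comparison against slow scanner changes.

In future reports, I'd ask the physicist about a failed test, a drop of around 10% or more, or a steady decline over several months. It's also worth noting the dates of any software upgrades or coil replacements, as those can matter.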